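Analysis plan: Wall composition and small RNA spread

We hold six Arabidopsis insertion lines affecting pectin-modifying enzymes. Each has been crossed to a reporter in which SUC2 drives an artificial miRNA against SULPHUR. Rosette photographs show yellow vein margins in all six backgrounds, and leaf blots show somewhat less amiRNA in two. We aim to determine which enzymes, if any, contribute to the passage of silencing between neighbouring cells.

We will first cross every mutant to one fertile, clearly bleached, single-locus line expressing the amiRNA from the epidermal ATML1 promoter. This makes bleaching depend on transit through secondary plasmodesmata into mesophyll. The existing photographs cannot clear any enzyme, because SUC2 halos are partly supplied through primary plasmodesmata and the phloem.

The primary outcome will be chlorotic area divided by total rosette area, relative to the reporter parent. Partial regreening across the blade will qualify a line for follow-up, since enzyme redundancy makes full suppression unlikely.

The two lines with less amiRNA will remain in the analysis. For each genotype, we will calculate mesophyll amiRNA divided by epidermal amiRNA, and read a value below the parent's as support for restricted movement. Reduced production alone should leave this ratio roughly unchanged.

We will require normal AGO1 loading and favour lines whose SULPHUR mRNA rises in whole leaves while remaining parental in epidermis. Because the advantage of ATML1 has limited direct support, we will report both reporters side by side.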